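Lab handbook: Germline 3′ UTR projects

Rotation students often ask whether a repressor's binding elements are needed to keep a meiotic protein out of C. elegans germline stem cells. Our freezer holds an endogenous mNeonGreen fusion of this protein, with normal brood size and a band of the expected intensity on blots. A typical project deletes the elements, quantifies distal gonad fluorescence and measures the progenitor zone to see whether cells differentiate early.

1. Inject both N2 and the fusion strain with the same editing mix. A fertile, normally expressed fusion can still be too weak to cause defects when overproduced, and the tag is too close to cross away.

2. Remove elements precisely, individually and together. They may be redundant, and larger deletions can remove activating sequences.

3. Quantify expression in tagged gonads. Divide mutant by parental fluorescence, both background-subtracted and matched for stage and region. Use RT-qPCR to check that both backgrounds respond similarly.

4. Take your phenotypic answer from the N2-derived lines. Pilot temperatures, since severity can vary, then measure all mutants beside both parents. Milder tagged defects despite similar derepression implicate the tag.

5. Assay a direct target in both parents, because blots do not report activity.

6. Retest apparently silent deletions without a parallel repressor, against that mutant alone, because backup repression can conceal their role.

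7. Approve the fusion for phenotyping only if a moderate allele matches across backgrounds. Severe alleles can overwhelm the difference, and how often tags mask defects is unknown.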